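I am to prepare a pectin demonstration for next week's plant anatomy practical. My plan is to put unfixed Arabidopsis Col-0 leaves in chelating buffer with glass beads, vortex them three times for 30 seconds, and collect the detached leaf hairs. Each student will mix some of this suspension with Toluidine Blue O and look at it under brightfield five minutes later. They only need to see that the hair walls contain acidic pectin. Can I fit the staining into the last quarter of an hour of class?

What could make five minutes too short? Col-0 leaf hairs, or trichomes, take up this colour slowly when they have been freed by gentle stirring in chelating buffer for 60 to 90 minutes. Most of those are still clear or faint at five minutes, although they turn pink-purple after an hour. With such a preparation, my students would wrongly decide that pectin was absent.

Mine will be vortexed, though, in three bursts of 30 seconds. Five minutes colours most Col-0 trichomes released in exactly that way. The reason for the difference between the two releases is unsettled, but my timetable doesn't depend on it. Everyone will also be drawing from the same tube, so no stirred material will enter the exercise.

I will have each student mix 20 µL of suspension with 20 µL of dye, using the conventional 0.02% (w/v) aqueous solution, and leave it in the dark at room temperature. They should find most trichomes pink-purple, which indicates acidic pectin. I am keeping the five-minute stain at the end of class.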